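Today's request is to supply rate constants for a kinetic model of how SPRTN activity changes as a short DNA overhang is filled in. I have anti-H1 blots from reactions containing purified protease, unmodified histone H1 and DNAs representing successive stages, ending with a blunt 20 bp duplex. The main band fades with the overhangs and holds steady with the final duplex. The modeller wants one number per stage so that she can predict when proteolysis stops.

Her prediction hangs on whether that last number is zero, and these blots cannot tell me. On short blunt DNA, SPRTN mostly shaves around 2 kDa from H1's C-terminus. An antibody would still recognize the other nine-tenths at nearly the same height. The fading overhang lanes don't reassure me, since they only prove that I can see extensive cutting.

So I need new measurements in which the first cut removes the signal. That means a lone Cy5 on a cysteine at the very C-terminus, with unattached dye thoroughly removed. I'll sample for two hours, keep the front on a Tris-Tricine gel and image everything before staining. Growth of the little peptide above controls lacking DNA or enzyme means that stage is active.

Then I'll fit the fraction of starting full-length fluorescence to F(t) = P + (1 − P)exp(−kt), with plateau P, and send her the initial rate, k(1 − P). I must add that these values won't transfer to long or circular DNA, other salt levels or polyubiquitinated substrates, which can be cut around a hundred times faster.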